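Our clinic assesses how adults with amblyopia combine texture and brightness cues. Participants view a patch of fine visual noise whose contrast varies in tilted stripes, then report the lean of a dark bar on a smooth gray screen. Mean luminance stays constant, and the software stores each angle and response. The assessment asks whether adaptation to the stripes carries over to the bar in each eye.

A hasty report could blame amblyopia for transfer lost because the noise disappeared.

1. Present the bar on fresh, unstriped noise with the adaptor's statistics, because dissimilar backgrounds weaken aftereffects even at equal luminance.
2. Retain gray in counterbalanced blocks to provide a mismatched comparison.
3. Subtract unadapted from adapted perceived vertical separately for each background, to cancel additive biases.
4. Check psychometric slopes, since noise may simply hinder judgment.
5. Compare the shifts within each eye. Evidence for the benefit is sparse, so establish its size in our patients.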